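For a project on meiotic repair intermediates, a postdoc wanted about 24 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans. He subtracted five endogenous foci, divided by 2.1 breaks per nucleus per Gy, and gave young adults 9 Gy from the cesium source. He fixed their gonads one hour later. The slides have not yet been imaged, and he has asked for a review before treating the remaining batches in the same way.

Dividing by a break yield is the customary way to choose a dose, but it overpredicts induced foci about threefold. Such yields come from mammalian cells and from crossover markers at low doses. At one hour, mid-pachytene nuclei gain only about 0.7 foci per Gy, so he should expect around 11 on these slides. A count that low would not by itself mean the staining had failed.

He should start again from dose in Gy ≈ (target foci − 5) / 0.7, which gives about 27 Gy. The line is meant for roughly 10 to 30 Gy, where totals run from about 12 to 25 foci. It rests on one laboratory's work, and findings elsewhere are mixed, so he needs to check it as follows.

1. Irradiate worms 22 to 24 hours after L4 at 0, 10, 20, 30 and 45 Gy, and fix them one hour later. Score at least six gonads per dose across two biological replicates.

2. Stay within mid-pachytene, since premeiotic and late pachytene nuclei show fewer foci. Leave out the heavily stained apoptotic nuclei near the transition to late pachytene.

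3. Count in deconvolved three-dimensional stacks taken at 0.2 micrometer steps. For merged tracks, divide the length by the mean diameter of one focus.

4. Interpolate the dose that gives 24 foci and confirm it in an independent batch.

5. If the intermediates must resemble normal ones, trace stained axes and split each into thirds. About 80% of foci normally occupy the outer thirds, against 67% for an even spread. This bias is essentially gone at 60 Gy, so prefer 30 Gy or less.

He should report foci without converting them to breaks, because it is unresolved whether fewer breaks form or some escape detection. A different strain, recovery time or imaging method will need its own calibration.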